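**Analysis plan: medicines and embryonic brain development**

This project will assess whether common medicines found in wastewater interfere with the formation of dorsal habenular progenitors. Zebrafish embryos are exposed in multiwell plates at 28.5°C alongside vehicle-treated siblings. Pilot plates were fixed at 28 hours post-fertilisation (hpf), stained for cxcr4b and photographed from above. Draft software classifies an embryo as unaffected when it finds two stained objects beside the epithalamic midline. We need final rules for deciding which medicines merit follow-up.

The pilot's fixation age, 28 hpf, precedes robust habenular cxcr4b expression. The objects being detected are probably pineal projection neurons, as habenular expression then amounts to a few left-sided cells at most. A medicine could eliminate the progenitors and still pass. All pilot calls will therefore be relabelled as undetermined.

**1. Sampling.** The primary endpoint will be habenular cxcr4b at about 36 hpf. Parallel wells will continue to 48 hpf. Where exposure slows development, we will collect by morphological stage.

**2. Plate acceptance.** Essentially all stage-matched vehicle controls must show habenular signal. Support for the exact timing is limited, so we will verify it in our stock before screening.

**3. Imaging and scoring.** We will acquire dorsal confocal sections of fluorescent cxcr4b, HuC/D immunostaining and nuclei. A blinded scorer will mask the pineal using anatomy, because HuC/D is shared with the habenulae. Each habenula will be graded normal, reduced or absent.

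**4. Confirmation.** Post-mitotic habenular neurons will be assessed with brn3a at 48 hpf, with the tectum masked.

**5. Internal controls.** Retained retinal cxcr4b, tectal brn3a and pineal HuC/D will count against technical failure or a general block of neurogenesis. Pineal changes will be logged separately, since an exposure may affect that organ too.

**6. Partial effects.** Nuclear staining will establish whether the territory has shrunk or its cells express less. We will examine pax6a, neurog1 and neurod4 inside that territory, as their widespread expression elsewhere could obscure a local deficit.

**7. Decisions.** Medicines that remove both habenular markers will be followed up for an early progenitor defect. Those that leave cxcr4b normal but reduce brn3a will be followed up for a later defect.

Additional stages and cell death assays will be required before we claim failed specification. No conclusion will extend to the ventral habenula, which has separate progenitors.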